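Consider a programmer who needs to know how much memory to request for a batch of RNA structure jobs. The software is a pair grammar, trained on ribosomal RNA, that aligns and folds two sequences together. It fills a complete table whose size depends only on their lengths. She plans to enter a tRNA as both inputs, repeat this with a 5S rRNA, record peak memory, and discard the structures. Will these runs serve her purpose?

They will. Aligning tRNA or 5S rRNA to itself causes trouble when the predicted structure is used. A grammar of this kind then calls too many base pairs, so real predictions need a homolog of about 55–80% identity, or single-sequence folding if only identical partners exist. Here, however, the structures are thrown away, and the only quantity kept depends on sequence length. Extra pairs cannot affect it. The programmer should run the duplicated inputs as planned and base her request on the peak memory at the lengths her batch will contain.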